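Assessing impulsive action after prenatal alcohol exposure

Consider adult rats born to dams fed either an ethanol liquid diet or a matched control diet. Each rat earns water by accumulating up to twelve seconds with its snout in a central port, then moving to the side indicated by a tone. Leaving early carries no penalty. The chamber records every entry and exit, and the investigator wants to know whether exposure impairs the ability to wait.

Score incomplete premature responses as a main outcome alongside completed ones. A withdrawal followed by a quick return to the center, with no reward-port visit, is a premature initiation. A reward-port entry before the tone is a false alarm. Express each as events per trial for every rat, and compare groups separately at short and long holds, choosing the boundary beforehand. Initiations take less effort and occur several times as often. They can therefore reveal an impairment, particularly at long holds, when false alarms alone would make the groups look alike.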